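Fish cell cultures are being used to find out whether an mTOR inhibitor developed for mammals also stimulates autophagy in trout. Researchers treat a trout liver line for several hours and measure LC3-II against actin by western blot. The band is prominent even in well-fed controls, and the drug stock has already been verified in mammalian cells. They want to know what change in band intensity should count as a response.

Start with what the band contains. Let L be LC3-II, formed at rate F and degraded at rate kL. Then dL/dt = F − kL, and the steady level is L = F/k. Flux at that point equals F, which the band alone cannot reveal.

Imagine that treatment doubles F and quadruples k. Flux doubles while the band halves. Cells with high basal flux can respond in this direction within hours, so counting only darker bands could miss a real response. The evidence is narrow and may not extend to trout. The researchers should therefore establish the direction with their verified stock, at their dose and time, in at least three independent runs before defining a response.

Halving F alone would also halve the band. To separate these explanations, block lysosomes with chloroquine. With k near zero, L(t) ≈ L(0) + Ft. Compare vehicle, drug, chloroquine and the combination, checking viability. Blockade should prevent a fall caused by clearance, and more LC3-II with the combination than with chloroquine alone indicates increased formation. Confirm mTOR inhibition by phospho-S6 loss without chloroquine.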